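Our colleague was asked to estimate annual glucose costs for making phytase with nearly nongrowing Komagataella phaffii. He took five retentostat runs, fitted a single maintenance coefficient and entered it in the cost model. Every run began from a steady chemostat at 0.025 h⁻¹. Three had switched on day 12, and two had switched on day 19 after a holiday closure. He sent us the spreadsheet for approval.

Maintenance measured in a retentostat can reflect how long the culture spent in the preceding chemostat. In this yeast, about one more week at that dilution rate can nearly double it and depress viability and biomass yield, despite steady state and few added generations. The pooled coefficient may therefore describe neither schedule, and the budget inherits that error.

He should refit each biomass curve with qS = μ/YXS + mS + qP/YPS. This divides glucose uptake among growth, maintenance and production, with YXS and YPS as maximum yields. Rates must refer to viable biomass, with retained dead cells accounted for.

He should then cost the two schedules separately. At a fixed feed, doubled maintenance would support about half the viable biomass if production and death were negligible, which could change the cost per gram considerably.

The process specification should cap the chemostat phase, provisionally near seven volume changes, and move inoculations around closures. Because the supporting evidence covers only one strain, he should verify the penalty with replicated runs at both durations.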